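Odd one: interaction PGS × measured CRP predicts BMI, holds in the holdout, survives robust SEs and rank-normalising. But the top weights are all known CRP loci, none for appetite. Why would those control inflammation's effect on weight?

They probably don't. My bet is that the model runs backwards: adiposity raises CRP, while Mendelian randomisation gives little support for CRP raising BMI. If BMI modifies those loci's effects, measured CRP contains a genotype-by-BMI term. Your scan picks up those variants, and the product then contains roughly genotype squared times BMI, which predicts BMI by construction. It replicates because the holdout shares the same structure, and neither robust SEs nor rank-normalising removes it.

The quickest check is to replace measured CRP in the product with an additive CRP score, which doesn't carry that term. Confirm that it predicts CRP in the holdout, and keep measured CRP, the interaction score and the additive BMI score as main effects. Then swap the traits, retrain and repeat, correcting for both tests. A signal only with CRP as the outcome supports reversal, but the substitution costs power, so a null alone settles nothing.

To check for curvature, refit your original model with a spline in log CRP, the additive CRP score, its square and its product with log CRP. Also rebuild your score without the known CRP regions (about 1 Mb either side), and try excluding readings above 10 mg/L, where acute illness can distort the slope.

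If doubt remains, simulate CRP from your real BMI, genotypes and their interaction, with realistic skew and no effect of CRP on BMI, then rerun everything, including training. Recovering similar loci and a similar interaction would show that reverse causation is enough.

For the write-up, I'd report both directions and also model log CRP on BMI, the additive CRP score and their product. Whether inflammation affects weight is better tackled by Mendelian randomisation, using variants at CRP and IL6R separately.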